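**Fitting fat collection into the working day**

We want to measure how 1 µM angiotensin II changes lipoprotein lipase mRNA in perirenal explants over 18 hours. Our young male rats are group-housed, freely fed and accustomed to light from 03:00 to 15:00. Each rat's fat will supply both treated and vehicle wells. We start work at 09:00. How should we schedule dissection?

**Best answer**

Rat-to-rat variation in baseline expression is already covered by your paired wells.

An open collection time matters because tissue can retain its donor's physiological state in culture. To hide this response, that state must be an unresponsive one, as it is after fasting, or at lights-on or mid-dark even with food. A shortage of the signalling protein phospholipase C β4 is probably responsible.

Your fed rats, however, are six hours into their light phase when you arrive, which is a time when angiotensin II does lower this transcript. Simply dissect first thing. Start at 09:00, leave the chow in as usual, work through the animals promptly and set up your paired cultures.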